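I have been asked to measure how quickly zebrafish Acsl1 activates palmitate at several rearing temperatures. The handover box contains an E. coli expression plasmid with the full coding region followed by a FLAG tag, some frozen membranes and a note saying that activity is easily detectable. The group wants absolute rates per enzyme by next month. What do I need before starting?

Detectable activity doesn't tell me the enzyme is unimpaired. A short C-terminal tag can cost human ACSL6 about ninety percent of its activity compared with an N-terminal one. I'll therefore move the tag to the front and stop translation right after the last native residue. Reports are mixed, and a fish enzyme may escape the problem, so I'll test old, new and untagged versions in separate cultures. For each, I'll divide the empty-vector-corrected rate by the amount measured with one Acsl1 antibody. Untagged values settle disagreements, which published C-terminal fusions cannot do.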